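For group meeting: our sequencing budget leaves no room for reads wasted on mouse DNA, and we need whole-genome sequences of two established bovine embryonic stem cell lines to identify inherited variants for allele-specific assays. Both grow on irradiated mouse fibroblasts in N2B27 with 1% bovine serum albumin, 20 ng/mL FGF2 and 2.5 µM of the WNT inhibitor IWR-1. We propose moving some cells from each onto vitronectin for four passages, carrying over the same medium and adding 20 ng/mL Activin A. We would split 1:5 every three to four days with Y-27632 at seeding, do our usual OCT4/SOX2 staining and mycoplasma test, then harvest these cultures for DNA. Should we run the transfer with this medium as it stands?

Let's see what the cells lose when the feeders go. Mostly it's a surface to attach to and secreted signals, particularly Activin and related factors. Vitronectin supplies the surface, and you're adding Activin A at a reasonable dose. FGF2 and IWR-1 stay, so the WNT inhibition these lines are used to continues, as does the albumin. Y-27632 covers survival at seeding. I can't see an obvious requirement left unreplaced.

Could that much albumin interfere with attachment? It can block bare plastic, but the vitronectin goes down before the medium does, so the cells already have something to grip. They might still differentiate a little during adaptation, and your OCT4/SOX2 staining would show a substantial shift. But a differentiated cell carries the same inherited variants anyway. For this purpose, they mainly have to keep growing.

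Now, how much mouse DNA comes along? Irradiated feeders don't multiply, so four 1:5 splits dilute them about 625-fold while the bovine cells grow back. Suppose a pessimistic half of the starting DNA is mouse, and every feeder reattaches. You'd end up at around 0.08%, or 0.4% if only three splits really count. Dead feeders and their free DNA get removed with medium changes, so I'd expect less. That does assume the bovine cells refill the dish, but you couldn't keep to your splitting schedule if they didn't. Mycoplasma is the other plausible drain on reads, and you're testing for it.

Then there's whether adaptation could change the genotype you read. We're talking about twelve to sixteen days and roughly nine or ten population doublings, in bulk culture with no cloning step. A new mutation in one cell would need an implausible growth advantage to approach the 50% allele fraction of an inherited heterozygous site. An existing subclone could expand somewhat, but its private variants would be very few beside the millions of inherited ones, and harvesting from feeders wouldn't free you of culture-acquired variants either.

So the medium replaces what the feeders are needed for, the passages should make mouse reads negligible, and the variants you want don't depend on perfect pluripotency. Yes, I'd run the transfer with the medium as proposed, including the Activin A, and harvest as planned.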